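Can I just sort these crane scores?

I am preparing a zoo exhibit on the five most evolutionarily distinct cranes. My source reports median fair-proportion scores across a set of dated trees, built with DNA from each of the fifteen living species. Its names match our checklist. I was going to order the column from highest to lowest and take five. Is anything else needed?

Go ahead and take the top five. Sorting becomes risky when a table mixes tree-derived scores with values imputed for species missing from the phylogeny. Those can run high or low depending on the method, and because reports disagree, you would check them by recalculating on complete dated trees. Your source sequenced every living crane, so nothing was imputed and all the scores are comparable. Use the published medians and cite the phylogeny. If fifth and sixth places are close, mention that on the sign.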